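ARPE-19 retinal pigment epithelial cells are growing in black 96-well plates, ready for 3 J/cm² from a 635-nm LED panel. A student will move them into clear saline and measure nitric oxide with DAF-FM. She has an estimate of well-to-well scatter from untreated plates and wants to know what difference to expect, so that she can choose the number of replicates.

Put 8 mM sodium pyruvate in the exposure buffer, and estimate the effect in that same buffer before choosing replicates.

The reason follows from how the signal forms. DAF-FM accumulates fluorescence as living cells generate nitric oxide. Swapping medium for saline changes what those cells respire, which can change their response to light. The expected difference, d, thus belongs to a particular fuel. Anticipate roughly +15% on pyruvate, zero on none, and −20% an hour after exposure on succinate. Required replication scales as (standard deviation/d)², so as d approaches zero, no number of plates suffices. Borrowing d from another fuel may even predict the wrong direction.

Pilot pyruvate, unsupplemented buffer and any preferred fuel together, using Dulbecco's phosphate-buffered saline with 5 µM DAF-FM diacetate at 37°C. Cover matching wells with foil. For each buffer and reading time, compute d = 100 × (lit − covered)/covered, and express the scatter on that scale. Keep the raw values, because dim controls magnify d.

The guide figures cover just one line, wavelength and dye, so use the pilot's own estimates.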